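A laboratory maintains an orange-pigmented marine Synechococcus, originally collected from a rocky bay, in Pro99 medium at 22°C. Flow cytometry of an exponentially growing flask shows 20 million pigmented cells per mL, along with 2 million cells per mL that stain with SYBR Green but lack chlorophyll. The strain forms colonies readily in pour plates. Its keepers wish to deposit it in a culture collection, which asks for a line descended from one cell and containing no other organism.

The unpigmented cells are heterotrophs, and the Synechococcus may depend on them. Dilution in liquid removes their support and recovers few clones, while pour-plate colonies often remain contaminated, probably because heterotrophs swim through soft agar. Filter plating solves both problems by growing single cells on a membrane that passes chemicals from living helpers below.

1. Confirm that heterotrophs are under 50% of cells, ideally under 10%. This flask, at 9%, qualifies. Otherwise, passage repeatedly during exponential growth.

2. Grow a helper, such as Alteromonas, to mid-exponential phase in marine broth.

3. Boil 0.3% low-melting-point agarose in sterile seawater. At 45°C, add Pro99 nutrients, fresh sodium sulfite to 1 mM, and sodium bicarbonate to 6 mM. At 35°C, add 100,000 helpers/mL. Pour 15–20 mL per dish and cool for at least ten minutes.

4. Dilute the Synechococcus to 500, 250, and 125 cells/mL, giving mean inputs, λ, of 5, 2.5, and 1.25 cells per 10 µL.

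5. Immediately before spotting, lay a 47 mm, 0.2 µm polyethersulfone filter on the agar. Apply twelve 10 µL spots. **Dry them completely in a laminar flow hood for 30–60 minutes**, because contaminants swim and multiply in wet spots.

6. Seal and incubate upright at 22°C in the usual light, avoiding heat from below, which causes condensation. Include separate undiluted spots and pour plates. Expect dense growth within two weeks and single colonies in four to six. If only controls grow, change helpers.

7. Pick many separate colonies from the most dilute spots into 200 µL of medium. Transfer 20 µL into 180 µL of marine broth, rejecting any that cloud within three days. Examine the remainder for SYBR-stained cells without chlorophyll, repeat after scale-up, and replate contaminated clones.

Finally, compare colony counts with λ. Full recovery leaves a fraction exp(−λ) of spots empty, or 29% at 1.25. Agreement supports single-cell origin, whereas much lower recovery leaves it uncertain.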